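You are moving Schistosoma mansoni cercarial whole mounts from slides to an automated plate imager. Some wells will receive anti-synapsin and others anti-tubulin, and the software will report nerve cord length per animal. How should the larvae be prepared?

Remove the whole Proteinase K treatment from the workflow. It impairs synapsin staining and often abolishes tubulin labeling of nerves, whatever the imager. Protonephridia remain fluorescent, so a well can pass a brightness check with no measurable cords.

For synapsin wells, fix in 4% formaldehyde for 2 hours, permeabilize in 1% SDS for 20 minutes, and detect the Drosophila synapsin monoclonal by tyramide amplification. For tubulin wells, retain normal fixation and omit the enzyme, SDS and post-fix. Load the plate with undigested larvae only.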